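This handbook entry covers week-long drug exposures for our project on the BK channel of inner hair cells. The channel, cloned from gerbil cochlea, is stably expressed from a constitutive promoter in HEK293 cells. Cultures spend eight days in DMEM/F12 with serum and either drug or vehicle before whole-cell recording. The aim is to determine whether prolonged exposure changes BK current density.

Use the standard medium. Calcium needs lowering to about 40 µM when post-hearing inner hair cells are cultured for days, because millimolar calcium suppresses the resting transducer current that keeps them mature. They otherwise lose BK by about day 5 and regain I_K1. HEK293 cells have no hair bundle, and their BK expression does not depend on transduction, so the usual procedure applies.

1. Split drug and vehicle cultures from the same flask, because expression can drift with passage.
2. Feed both on the same schedule and replate them sparsely before recording, because coupled cells clamp poorly.
3. Wash out the drug, so that acute block is not confused with a lasting change.
4. Use the same buffered free calcium in every pipette, because internal calcium shifts BK activation.
5. Apply identical voltage steps with series resistance compensation, and confirm the current's identity with paxilline.
6. Divide current by capacitance to allow for cell size, and compare groups across independent cultures. Read a reproducible difference from vehicle as an effect of the drug.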